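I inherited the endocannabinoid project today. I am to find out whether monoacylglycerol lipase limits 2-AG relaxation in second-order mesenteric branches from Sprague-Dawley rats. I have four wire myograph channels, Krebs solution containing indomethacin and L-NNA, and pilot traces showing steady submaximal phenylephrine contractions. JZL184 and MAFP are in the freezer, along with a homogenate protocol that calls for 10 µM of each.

My first instinct is to copy that protocol for complete inhibition, but a homogenate never has to hold a contraction. These arteries can relax to JZL184 above 300 nM and to MAFP above 30 nM. I could mistake that for potentiation, and topping up phenylephrine wouldn't remove the drug's effect.

I'll therefore start at 300 nM and 30 nM, respectively, with 40 minutes of incubation. Both attach covalently, so the block should grow as I wait.

Those cutoffs have little published support, so my first run gets no 2-AG. I'll contract all four segments, give two an inhibitor each and two vehicle, and watch for a whole curve's duration. Any inhibitor that costs me tone gets diluted further.

Then I'll add 2-AG from 1 nM to 10 µM, calculating relaxation as 100 × (contracted − current tension)/(contracted − baseline tension). I'll compare pEC50 values if the curves plateau and areas otherwise. I want enhancement with both drugs, since MAFP hits other hydrolases. If I see none, I'll try a longer incubation first.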